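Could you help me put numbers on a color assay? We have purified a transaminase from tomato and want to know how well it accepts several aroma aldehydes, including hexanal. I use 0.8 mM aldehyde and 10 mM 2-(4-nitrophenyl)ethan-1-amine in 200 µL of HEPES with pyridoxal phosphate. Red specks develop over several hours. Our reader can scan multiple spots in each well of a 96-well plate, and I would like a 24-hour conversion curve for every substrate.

Collect those specks on the seal by running the plate upside down. On clear adhesive they form a transparent colored layer that you can quantify. Left in suspension, they block and scatter light, and scanning more spots will not cure that.

Set up four wells per aldehyde, plus blanks and 0.1–1.0 mM pyruvate standards. Press optically clear adhesive PCR film firmly over every well and take a starting reading. Shake inverted at 600 rpm and 37 °C, if your enzyme tolerates it, with the liquid resting on the film.

Whenever a reading is due, turn the plate upright, average nine spots at 440 nm, and invert it again. Leave the original film on throughout, because it carries all the signal you have accumulated.

Once the standards are fully reacted, usually around 24 hours, fit their line. Your percent conversion is 100 × [(blank-corrected absorbance − intercept) / slope] / 0.8 mM. Verify that your film holds liquid and gives a linear response. You are measuring donor consumption, so check key substrates by assaying their amines directly.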